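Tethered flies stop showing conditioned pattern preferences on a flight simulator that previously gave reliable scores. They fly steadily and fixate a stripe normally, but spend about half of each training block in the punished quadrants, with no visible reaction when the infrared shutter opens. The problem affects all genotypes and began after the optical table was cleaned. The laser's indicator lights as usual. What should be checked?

Most likely the infrared beam is missing the fly because a mirror, lens or the laser mount was nudged during cleaning. Normal flight and fixation with no reaction to the shutter suggest that no heat is arriving, and the indicator doesn't tell you where the beam goes.

Wearing goggles rated for the wavelength, open the shutter at low power and put an IR viewing card exactly where the fly sits. Then work through these in order:

- If the spot is displaced or broad, realign and refocus it using a dead tethered fly at the normal position. Aim at your usual target on the body, starting with the last mirror or focusing mount. A millimeter is enough to miss, so check that the fly holder hasn't moved too.
- If the spot is absent or clipped, trace the beam forward from the laser. Look for a cap left on, a closed iris, a shifted filter or a loose fiber. Confirm that the shutter blade really clears the beam.
- If the spot is centered and sharp, measure power at the fly and at the source. A large loss suggests cleaning residue on an optic or a damaged fiber, so inspect these with the laser off and clean or replace them. Low source output points to a bumped current setting, modulation cable or interlock.
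- If position and power are both right, turn the pattern through all four quadrants and confirm that the beam stays on throughout the punished two. Reseat the shutter's trigger cable if it doesn't.

Then test a few wild-type flies. They should react within about a second of heat onset and clearly avoid the punished quadrants in the first training block or two. Avoid turning up the power to compensate, since it could be lethal once the beam is centered.

When it works, record the power at the fly and set two irises along the beam for quick future checks. Exclude the conditioning runs collected since the cleaning.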